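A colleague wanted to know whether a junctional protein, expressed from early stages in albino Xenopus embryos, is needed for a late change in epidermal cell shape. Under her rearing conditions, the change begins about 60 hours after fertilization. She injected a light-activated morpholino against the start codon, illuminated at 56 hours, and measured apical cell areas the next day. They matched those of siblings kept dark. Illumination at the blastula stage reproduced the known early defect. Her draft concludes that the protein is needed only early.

The conclusion does not follow yet, because four hours may have removed very little protein. After illumination, the morpholino must bind its target, and the protein already at the junctions must decay. Together these can take close to a day. The blastula control shows that the reagent and lamp work, but it says nothing about how fast an established pool disappears.

She should repeat the experiment with illumination at event onset minus about 22 hours, which here is 38 hours. That may overlap the protein's early role, though residual protein will probably cover it for a time. The lead is a rough guide borrowed from zebrafish polarity proteins, so she should bracket it with 32, 38, 44 and 50 hours. The time to use is the latest that gives a clear effect while leaving the epithelium intact.

She should keep injected dark controls until fixation, confirm that the cells still differentiate, and stain for the protein at 60 hours. Normal cell shapes argue against a late role only if the protein was depleted by then.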